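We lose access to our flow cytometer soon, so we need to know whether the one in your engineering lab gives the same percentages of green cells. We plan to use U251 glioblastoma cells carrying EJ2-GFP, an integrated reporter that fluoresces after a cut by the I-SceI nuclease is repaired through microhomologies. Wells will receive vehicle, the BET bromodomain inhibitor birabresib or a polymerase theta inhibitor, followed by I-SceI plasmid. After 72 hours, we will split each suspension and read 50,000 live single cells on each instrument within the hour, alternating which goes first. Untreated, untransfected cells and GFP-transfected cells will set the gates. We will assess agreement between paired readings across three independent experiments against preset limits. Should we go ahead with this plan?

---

Microhomology repair reporters usually turn only a small fraction of cells green, so counting noise comes first. At an illustrative 1%, 50,000 cells give 500 positives and a relative error of about 4.5%. If an inhibitor lowers that to 0.2%, there are 100 positives and a 10% error, or about 14% for the difference between paired readings. That scatter is predictable and averages down across wells and experiments, so it would not conceal a substantial bias between instruments.

Birabresib could lower transcription of the reporter or the nuclease as well as affecting repair. Less nuclease would mean fewer green cells in both halves of a suspension, which leaves the comparison intact. Dimmer GFP could push some cells below the gate on the less sensitive instrument, but repaired cells generally sit well above autofluorescence. Any loss that did occur would be a real difference between the cytometers, and including this treatment allows it to be detected.

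The gating controls are also imperfect matches for the samples. Transfected GFP is usually brighter than an integrated copy, and drugs or transfection can raise autofluorescence slightly. With rare positives, even a small spill across the boundary could count. However, the negative cells anchor that boundary on each instrument, and both instruments then receive the same treated cells. Shared background would affect both readings alike, while unequal background would properly register as disagreement against the preset limits.

Finally, the two halves could change while waiting. GFP has a half-life of roughly a day, and the signal has accumulated over 72 hours, so less than an hour should shift it very little. Settling or slight cell death would alter the percentage only if it strongly favoured one population. Live gating and alternating the order further limit any systematic effect.

None of these concerns is likely to undermine a paired comparison, and the treatments should usefully spread the readings over the working range. The plan is sound and should go ahead as written.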